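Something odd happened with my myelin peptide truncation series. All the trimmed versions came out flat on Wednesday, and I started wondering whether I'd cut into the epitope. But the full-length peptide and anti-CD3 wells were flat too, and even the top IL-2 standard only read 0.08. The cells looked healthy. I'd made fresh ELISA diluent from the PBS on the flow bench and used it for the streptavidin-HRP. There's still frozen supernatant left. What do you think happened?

My bet is that the flow bench PBS contained sodium azide, which inhibits HRP. The flat standard puts the failure in the ELISA, so this run says nothing about your truncations.

Check the label, then dilute the streptavidin-HRP in Wednesday's diluent and in azide-free diluent, and add a few microlitres of each to TMB. If only the azide-free one turns blue promptly, you have your answer. If neither does, try fresh TMB, then fresh conjugate. If both do, suspect a missed or wrong antibody or the coating, though azide carryover is diluted in this test, so don't clear the PBS yet.

Run a standard curve with fresh azide-free diluent first. Once that works, thaw the supernatants and repeat the ELISA, with no need to redo the cultures.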